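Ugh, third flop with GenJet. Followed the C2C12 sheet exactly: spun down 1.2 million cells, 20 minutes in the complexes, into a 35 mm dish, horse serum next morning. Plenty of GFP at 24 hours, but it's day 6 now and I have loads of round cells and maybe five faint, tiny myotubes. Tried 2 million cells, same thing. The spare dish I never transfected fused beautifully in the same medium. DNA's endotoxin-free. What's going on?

My best bet is the sheet's suspension method. C2C12 transfected that way with GenJet can be bright green at 24 hours yet fuse poorly, possibly because detachment plus concentrated complexes stresses them. Your spare dish clears the cells and medium, and failing again at 2 million makes seeding density an unlikely explanation.

Next time, transfect attached myoblasts and differentiate them the same day:

1. Seed 300,000 per 35 mm dish and grow to about 95% confluence, roughly 36 hours.
2. Mix 2 µg DNA and 8 µL GenJet in 200 µL serum-free DMEM. Leave for 15 minutes at room temperature.
3. Replace the growth medium with a separate 200 µL of serum-free DMEM to keep the cells covered. Add the complexes dropwise and incubate for 20 minutes at 37°C.
4. Add 2 mL warm growth medium.
5. After about 3.5 hours, rinse with PBS and switch to your horse serum medium. Change it daily.

The second suspect is the construct, since strong expression, particularly of a fusion protein, can kill cells or block differentiation. Less likely is the pelleting alone, if your spare dish skipped that step.

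To separate them, run the attached version with your construct and with plain GFP or empty vector, alongside cells spun with no complexes. If both plasmid dishes fuse, it was the suspension method, and if the spun cells fail, handling contributed. If both plasmids fail, suspect the complexes and halve both GenJet and DNA. If only yours fails, dilute it with empty vector or use an inducible promoter and turn it on after fusion. Look on days 2 and 3, and try trypan blue on the round cells to see whether they're dying, so you needn't wait six days.

If it still flops, try Lipofectamine 3000 or jetPRIME on attached, nearly confluent cells, changing the medium after about 4 hours. Modest efficiency is often enough, because a few transfected nuclei can supply a whole myotube. Expression can keep building until about day 7, but if you need it stronger or for much longer, I'd move to lentivirus or a stable pool.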